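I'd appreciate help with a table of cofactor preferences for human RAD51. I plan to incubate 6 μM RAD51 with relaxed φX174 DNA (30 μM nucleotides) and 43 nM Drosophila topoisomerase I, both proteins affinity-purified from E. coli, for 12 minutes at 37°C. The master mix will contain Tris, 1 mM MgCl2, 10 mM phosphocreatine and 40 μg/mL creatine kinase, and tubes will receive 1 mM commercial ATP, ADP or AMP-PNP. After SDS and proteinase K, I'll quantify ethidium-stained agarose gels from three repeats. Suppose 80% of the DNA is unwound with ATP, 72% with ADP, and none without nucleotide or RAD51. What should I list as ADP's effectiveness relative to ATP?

Before dividing 72 by 80, consider which nucleotide RAD51 will actually encounter. Your master mix contains an ATP-regenerating system: creatine kinase transfers phosphate from phosphocreatine to ADP. You have a tenfold excess of phosphocreatine, magnesium is present, and the equilibrium strongly favours ATP. At a rough activity of tens to hundreds of units per milligram, 40 μg/mL enzyme should convert most of your 1 mM ADP within seconds to a couple of minutes. For most of the incubation, the ADP tube will therefore be an ATP tube, which readily explains the similar unwinding. Your no-nucleotide control cannot reveal this because it contains nothing to phosphorylate.

Commercial ADP can also carry ATP. That is minor beside the enzymatic conversion, but even 1% would supply 10 μM, comparable to your RAD51 concentration, so it matters for the repeat.

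Please don't list 90%. Enter ADP as "not determined, converted to ATP by the regenerating system". Repeat the comparison without creatine kinase and phosphocreatine in any tube, using purified ADP or ADP treated with hexokinase and glucose. RAD51 hydrolyses ATP slowly enough that 1 mM will last 12 minutes. I would expect much less unwinding with ADP alone, but only that repeat can supply the number.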